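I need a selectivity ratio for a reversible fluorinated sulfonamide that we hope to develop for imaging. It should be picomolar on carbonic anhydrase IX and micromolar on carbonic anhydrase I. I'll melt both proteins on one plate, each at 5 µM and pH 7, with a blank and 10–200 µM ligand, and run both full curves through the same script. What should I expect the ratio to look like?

Best answer: Your ratio joins two measurements from very different binding regimes. Loose complexes generally equilibrate quickly during a temperature ramp, while extremely tight ones may lag and stop showing the predicted dose dependence. An error confined to one side of a ratio won't cancel, however identical the handling.

Isoform I should give an ordinary rising curve. On IX, Tm may reach a ceiling at one ligand per protein, possibly because dissociation can't keep pace. Your script would interpret that ceiling as weaker binding, leaving the compound looking around ten to twenty times less selective than a stoichiometric estimate would.

Give IX extra wells between 2.5 and 10 µM, and quantify its active concentration. Any curve that continues upward can go through the script. For one that goes flat at 1:1, pin the ligand-depletion model to the blank's Tm and the earliest saturated point, excluding later doses.

That treatment has limited validation, so also titrate IX at pH 5 to loosen binding, with unfolding parameters appropriate to that pH. Calculate intrinsic constants from the pKa values of your ligand and the zinc-bound water. If they match to about a factor of two, use the anchored, observed pH 7 Kd in your ratio.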